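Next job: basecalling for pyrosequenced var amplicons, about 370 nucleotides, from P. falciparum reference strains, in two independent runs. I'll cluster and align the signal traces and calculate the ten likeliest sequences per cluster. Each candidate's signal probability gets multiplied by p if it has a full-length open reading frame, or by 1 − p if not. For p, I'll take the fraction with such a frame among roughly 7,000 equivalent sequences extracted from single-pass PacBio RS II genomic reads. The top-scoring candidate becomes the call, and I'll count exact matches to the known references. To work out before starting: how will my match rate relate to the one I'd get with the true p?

The sequences used to estimate p are single-pass RS II reads, with an error rate of roughly 10–15%, mostly insertions and deletions. That means dozens of indels per 370 nucleotides, and shifted frames in AT-rich P. falciparum DNA soon hit stop codons. Very few will retain a full-length open frame, probably a few percent at most. Nearly all real var sequences are intact, so my estimate would mostly measure sequencing error.

Would a wrong p change the calls? The ranking depends on p/(1 − p). An underestimate that stayed well above 0.5 would only weaken the preference for intact frames, but below 0.5 the preference reverses. For illustration, a true p of 0.99 favours an intact candidate 99-fold, whereas an estimate of 0.02 favours a broken one 49-fold.

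Pyrosequencing is least certain about homopolymer lengths, so the ten candidates will usually include frameshifted versions differing by a single base. One of these will win whenever the signal favours the correct sequence by less than that penalty. Clusters with decisive signals will survive, but ambiguous ones will be pushed towards errors.

My match rate will therefore be lower than with the true p, probably substantially, and very likely lower than with no frame weighting at all. Both runs will share the bias. Before starting, I'll estimate p from accurate assemblies or high-quality consensus sequences, excluding the reference strains used to score matches.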